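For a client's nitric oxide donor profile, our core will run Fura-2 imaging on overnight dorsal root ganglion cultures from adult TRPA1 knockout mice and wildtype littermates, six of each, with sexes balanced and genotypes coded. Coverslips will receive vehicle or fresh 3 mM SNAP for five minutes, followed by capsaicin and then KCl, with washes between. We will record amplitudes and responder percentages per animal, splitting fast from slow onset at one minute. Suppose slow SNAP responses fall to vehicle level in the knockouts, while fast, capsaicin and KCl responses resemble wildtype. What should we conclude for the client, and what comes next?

Losing the slow responses in the knockouts would be good evidence that they require TRPA1. Poor culture health is an unlikely explanation with KCl responses intact, and normal capsaicin responses argue against a general loss of nociceptors. Littermates, coding and per-animal values deal with background, scoring bias and inflated sample size. SNAP exposure could alter the later capsaicin response, but that cannot explain a difference recorded before capsaicin arrives. The one-minute boundary is somewhat arbitrary, yet slow responders have not simply moved into the fast group if that group is unchanged.

What I cannot yet say is that nitric oxide causes either response. At 3 mM, the cells see far more SNAP than free nitric oxide, along with its penicillamine-derived thiol and disulfide products. TRPA1 is sensitive to cysteine modification, so the intact donor or those products could plausibly activate it over several minutes. Vehicle contains none of them, and the knockout would remove the response whichever one was responsible. I do not know which explanation is right, but at this concentration the risk of crediting nitric oxide with an effect of its carrier is substantial, and that distinction is central to a donor profile.

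I will tell the client that 3 mM SNAP evokes a slow, TRPA1-dependent calcium response and a fast response that does not require TRPA1, with neither yet attributed to nitric oxide. Next I will compare fresh SNAP with 3 mM light-exhausted SNAP on sister wildtype coverslips, matching solvent and pH and confirming decomposition by loss of absorbance near 340 nm. If the slow response persists, the breakdown products are sufficient and it should not be reported as a nitric oxide effect. If it disappears, I can report that it requires the active donor, through either released nitric oxide or direct transfer of the nitroso group.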